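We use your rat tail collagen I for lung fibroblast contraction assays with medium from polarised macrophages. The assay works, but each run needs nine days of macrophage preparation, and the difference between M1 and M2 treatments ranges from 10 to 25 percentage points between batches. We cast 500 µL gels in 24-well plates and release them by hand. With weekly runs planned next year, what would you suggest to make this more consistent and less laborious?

I'd bank conditioned medium in a few large batches, which removes the weekly macrophage preparation and probably your largest source of variation.

1. Prepare matched M1 and M2 media from three to five donors, fixing cell density and collection time, since M1 cytokines like TNF peak early. Pool by phenotype, unless donor variation is your question.
2. Spin and freeze single-use aliquots at −80°C. Weekly triplicates using 500 µL at 50% need about 40 mL per condition annually, so bank 60 mL.
3. Compare fresh with frozen medium once, then include a reference aliquot in every run to track drift.
4. Reserve one collagen lot and bank fibroblasts at one passage.
5. Cast from one cold master mix, release at a fixed time and normalise to plate controls. Precoating wells with 1% BSA makes release easier.

Alternatively, measure cytokines from the first 24 hours of polarisation and make matching recombinant cocktails without polarising agents. Cocktails miss unmeasured factors, so check that adding the agents back reproduces that medium's effect.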